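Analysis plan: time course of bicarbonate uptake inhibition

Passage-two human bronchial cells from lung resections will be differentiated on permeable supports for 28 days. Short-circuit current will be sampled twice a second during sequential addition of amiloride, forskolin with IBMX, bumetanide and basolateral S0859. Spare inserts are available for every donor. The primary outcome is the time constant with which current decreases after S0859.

We will first record S0859 responses in CFTR-blocked inserts, because a brief rise, tentatively attributed to calcium-activated chloride channels, would distort fits begun at addition. Fitting of I(t) = plateau + A·exp(−t/τ) will start after that rise ends. It may start after mixing if apical CaCCinh-A01 demonstrably abolishes the rise while preserving CFTR current. Baseline-corrected blocked traces may be subtracted instead only if they return to baseline, since S0859 lowers current without CFTR in some preparations. Where an unsuppressed rise overlaps most of the decline, we will report only plateau inhibition.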